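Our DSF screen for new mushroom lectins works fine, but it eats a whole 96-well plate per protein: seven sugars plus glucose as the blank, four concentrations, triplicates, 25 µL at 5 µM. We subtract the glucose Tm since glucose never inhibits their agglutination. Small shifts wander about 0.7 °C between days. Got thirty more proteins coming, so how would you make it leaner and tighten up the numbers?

I'd screen at one concentration, three proteins per plate, and titrate only the hits. That cuts thirty plates to ten, plus follow-ups.

1. Give each protein 32 wells: seven sugars plus glucose in triplicate at your current top concentration, six blanks of protein in buffer alone, and a known lectin with and without its sugar. The extra blanks help because their error enters every shift.
2. Subtract the buffer Tm, always from the same plate, and treat glucose as an eighth test sugar. Inhibition only reports on sites holding the red cells, so glucose could bind elsewhere, and subtracting it would then shrink every shift. Check your old plates for a glucose dose response. A small rise shared by dissimilar sugars is probably nonspecific, while one that stands out suggests binding.
3. Make one batch of buffer and sugar stocks for the whole campaign, and freeze the sugars in single-use strips. Aliquot the dye too, since fresh preparations are a likely source of daily drift.
4. Use one protein and dye master mix per lectin, spin the plate, and keep the incubation, ramp (1 °C per minute) and Tm fitting identical.
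5. Try 15 to 20 µL at 2 to 3 µM on a known lectin, and adopt it if the melts stay clean.

Treat shifts above about 1.5 °C as hits, and repeat those between 0.5 and 1.5 °C on two more days, since extra wells on one plate won't average out daily variation. If your triplicates already agree within 0.2 °C, duplicates will let you fit four proteins per plate.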